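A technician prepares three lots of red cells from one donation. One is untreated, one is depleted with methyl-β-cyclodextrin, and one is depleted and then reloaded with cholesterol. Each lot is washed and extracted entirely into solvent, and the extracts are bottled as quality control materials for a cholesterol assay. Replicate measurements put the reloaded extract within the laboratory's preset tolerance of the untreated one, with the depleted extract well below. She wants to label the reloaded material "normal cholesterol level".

**1. When does a normal cholesterol total fail to establish recovery after reloading?**

It falls short when intact cells are used to test a function such as deformability. Content can return fully while cholesterol-enriched domains at the rim remain absent and the cells still filter badly. Such work also needs live imaging with a cholesterol probe, comparing domain number and position against untreated cells.

**2. Does that concern apply to these bottles?**

It does not, because every lot was extracted into solvent. Extraction destroys membrane organization in untreated and reloaded cells alike, and the product is used only for the amount of cholesterol it contains. Where that cholesterol once sat has no bearing on the label, so imaging would add nothing.

**3. What should she do?**

She should accept the bulk result. After the usual checks that blanks and calibrators are satisfactory and that readings lie within the linear range, she can assign the replicate mean and its uncertainty to the lot. Since it meets the preset tolerance, "normal cholesterol level" is the correct label.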